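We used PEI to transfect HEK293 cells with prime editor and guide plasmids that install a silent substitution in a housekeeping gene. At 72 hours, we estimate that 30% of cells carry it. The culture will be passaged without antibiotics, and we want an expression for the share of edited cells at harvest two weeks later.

First allow for edited cells falling behind: they probably absorbed the most PEI and DNA. While they multiply G-fold, their neighbors, d doublings ahead, multiply G × 2^d-fold. Dividing edited by total cells cancels G, leaving p/[p + (1 − p)2^d] for starting fraction p. One lost doubling turns 30% into 18%, even for a permanent, neutral edit.

Toxicity is inferred, so measure every three days and test fitness by mixing recovered edited and unedited cells. Limit losses with gentler reagents or a selectable integrated editor driven by CAG rather than CMV, checking its expression before blaming the guide.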